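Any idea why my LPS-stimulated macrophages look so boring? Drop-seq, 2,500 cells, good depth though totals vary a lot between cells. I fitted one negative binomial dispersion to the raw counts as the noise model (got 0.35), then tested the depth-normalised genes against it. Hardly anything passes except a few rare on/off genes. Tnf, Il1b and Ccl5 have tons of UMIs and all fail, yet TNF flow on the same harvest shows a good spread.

Your noise threshold is probably too high. Technical noise in droplet UMI counts is close to Poisson once depth is accounted for, whereas your 0.35 also absorbs depth differences and real biology, including the LPS response. Since CV² = 1/mean + dispersion, even abundant genes need a CV above roughly 60% to pass, leaving mostly on/off genes.

I'd work through these in order:

1. Check the depth contribution by calculating variance/mean² of the cell totals. If it approaches 0.35, depth explains most of your dispersion.
2. Use a Poisson baseline instead of refitting, since even housekeeping genes vary biologically. Drop any spike-ins, which can be noisier than endogenous genes. If cytokine transcripts dominate some cells, exclude them from the totals too, so normalisation doesn't flatten them. Rank genes by the variance of their Pearson residuals, (count − expected)/√expected, where expected is the cell's total times the gene's pooled fraction. Set the cutoff from Poisson simulations, favouring large excesses.
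3. Poisson may not hold in every setup, so check that weak genes have residual variance near 1, and that abundant hits still stand out using analytic Pearson residuals with theta = 100 (dispersion 0.01).
4. If Tnf still looks uniform, consider timing. Its mRNA peaks within about one to two hours, whereas flow with a secretion block measures accumulated protein, so the spreads needn't match.

For a quick check without any threshold, plot Tnf, Il1b and Cxcl2 residuals against each other, coloured by depth. Covariation independent of depth points to real response heterogeneity, which a per-cell inflammatory score will capture better than clusters. You shouldn't need more sequencing.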